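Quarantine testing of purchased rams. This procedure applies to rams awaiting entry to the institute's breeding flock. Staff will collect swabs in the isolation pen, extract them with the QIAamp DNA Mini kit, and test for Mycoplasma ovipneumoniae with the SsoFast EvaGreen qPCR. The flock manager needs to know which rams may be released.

Most people would first try undiluted nasal DNA, but an unidentified inhibitor in these extracts can hide most infections.

1. Swab the nasopharynx, about 5 cm beyond nasal depth, because it yields more positives.
2. Run each extract undiluted and at 1:10, using 2 µl per 20 µl reaction, because dilution restores some lost signals. Accept the correct melt peak in either well.
3. Cross-check negative extracts by conventional 16S PCR, because both wells can miss infection.
4. Sequence any product, since a related mycoplasma can also amplify. Hold each ram until this is complete.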